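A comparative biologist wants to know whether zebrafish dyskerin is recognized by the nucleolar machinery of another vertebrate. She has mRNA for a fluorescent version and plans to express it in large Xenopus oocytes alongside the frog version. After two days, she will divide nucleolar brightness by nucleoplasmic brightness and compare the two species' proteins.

Nucleolar signal is free plus bound fusion. Binding requires an available site, so, roughly:

Bound fusion = (sites empty, vacated or newly built) × fraction captured by fusion.

In established oocyte nucleoli, the first factor may approach zero, leaving even a perfect binder unenriched. This unproven explanation fits frog Dkc1 and Nop10 failing to accumulate while their partners Gar1 and Nhp2 succeed. Dividing cells keep adding sites. She should therefore inject one-cell embryos, image after gastrulation, and compare ratios there, where frog Dkc1 does accumulate.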